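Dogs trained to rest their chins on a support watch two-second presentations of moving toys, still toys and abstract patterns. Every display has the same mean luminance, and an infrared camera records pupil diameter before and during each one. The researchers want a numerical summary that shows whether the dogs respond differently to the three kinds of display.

Write the change from baseline as L(t) + C(t), a shared light response plus a category response. Subtracting two categories cancels L, so retaining early samples merely dilutes their difference slightly. However, C can emerge by 350-500 ms and fade quickly, so deleting the first second can erase it. Therefore average from onset to offset. Since a dip and rebound can cancel, also fit diameter = a + b × time around 400-650 ms and compare b within dogs. These tentative human timings need checking in canine pilot traces. Finally, C includes responses to contrast and spatial frequency, so match those in control images before inferring perception.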